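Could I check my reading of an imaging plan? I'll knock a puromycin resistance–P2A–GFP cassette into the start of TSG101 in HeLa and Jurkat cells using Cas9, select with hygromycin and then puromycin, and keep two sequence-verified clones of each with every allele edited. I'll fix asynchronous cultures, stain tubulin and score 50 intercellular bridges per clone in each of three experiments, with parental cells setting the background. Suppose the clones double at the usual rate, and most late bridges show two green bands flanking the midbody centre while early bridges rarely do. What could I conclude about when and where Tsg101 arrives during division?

The first thing I'd ask is whether GFP on the N-terminus hampers Tsg101, since you'd then be watching a defective protein. But with every allele edited, there is no untagged copy to cover for it, and cells need Tsg101 for normal growth and abscission. A serious defect should show up as poor proliferation, yet your clones double normally. Two bands flanking the midbody centre are also what you'd expect if the fusion binds CEP55 properly. A subtle kinetic change could go unnoticed, but it would hardly turn early recruitment into late recruitment, so I'm comfortable with the tag.

Parental cells account for autofluorescence, and agreement between independent clones in two lines makes a clonal quirk unlikely. With 150 bridges per clone, a contrast between "most" and "rarely" will be clear, and tubulin morphology gives you the order of events, though not times in minutes.

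You could conclude that, in both HeLa and Jurkat cells, Tsg101 accumulates late in cytokinesis, as the bridge matures towards abscission, on both sides of the midbody centre.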